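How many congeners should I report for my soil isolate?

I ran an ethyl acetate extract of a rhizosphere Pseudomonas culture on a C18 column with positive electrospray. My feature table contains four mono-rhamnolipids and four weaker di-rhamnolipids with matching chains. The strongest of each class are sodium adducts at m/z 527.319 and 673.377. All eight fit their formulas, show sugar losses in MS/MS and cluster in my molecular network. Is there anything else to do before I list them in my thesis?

Best answer: Overlay the extracted ion chromatograms of 527.319 and 673.377, then do the same for the other three pairs. Count both members only if each has its own peak. A real di-rhamnolipid normally elutes earlier on C18.

If the weak, heavier ion only follows the mono-rhamnolipid's apex and shape, provisionally count one compound, the mono-rhamnolipid. Electrospray can apparently attach released rhamnose to intact molecules. The product has the right formula, loses sugar and can join a network, so your eight could be four.

Real di-rhamnolipids can also shed rhamnose, and intensity alone cannot settle the direction. Compare retention with standards of both classes, and see whether pure mono-rhamnolipid at a similar concentration generates the heavier ion. This is worth doing because the evidence for addition comes from one strain and the mechanism is inferred.

In your thesis, call accepted congeners putative unless you have a standard or NMR, and list their coeluting partners as probable source artifacts. Assuming that the heavier ion is the parent could delete your real product.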